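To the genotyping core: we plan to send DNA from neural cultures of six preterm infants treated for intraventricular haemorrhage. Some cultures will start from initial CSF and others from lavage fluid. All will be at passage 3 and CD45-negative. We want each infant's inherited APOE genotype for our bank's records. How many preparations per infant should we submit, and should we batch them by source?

Mixing first collections with later washes can matter, because a wash may recover different proportions of cell types. With these infants, lavage gives a much smaller CD133-positive share, probably because shed stem cells mostly depart with the standing fluid. That could distort an expression comparison.

Your cultures may well differ in that way, but an infant's CD133-positive and CD133-negative cells carry the same inherited alleles. No change in their ratio can change your answer.

Send one DNA preparation per infant, from whichever culture has cells to spare. We will run all six together, in duplicate wells, with our usual known-genotype and no-template controls.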